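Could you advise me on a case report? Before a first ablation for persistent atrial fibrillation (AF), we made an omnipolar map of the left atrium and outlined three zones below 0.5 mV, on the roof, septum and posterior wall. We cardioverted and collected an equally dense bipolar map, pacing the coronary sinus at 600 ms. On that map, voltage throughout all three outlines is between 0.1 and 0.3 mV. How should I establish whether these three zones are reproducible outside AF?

The usual approach is comparison with the slow map, whose flaw is that it misses tissue that loses voltage only at fast rates. That matters when an AF zone looks normal at 600 ms, because most such zones return at 250 ms.

Your three zones all remain below 0.5 mV, so there is no disappearance to explain, and faster pacing could not change their classification. Go ahead with the maps you have. Pair points within 3 mm, document the overlap, and report all three as reproducible, fixed zones.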